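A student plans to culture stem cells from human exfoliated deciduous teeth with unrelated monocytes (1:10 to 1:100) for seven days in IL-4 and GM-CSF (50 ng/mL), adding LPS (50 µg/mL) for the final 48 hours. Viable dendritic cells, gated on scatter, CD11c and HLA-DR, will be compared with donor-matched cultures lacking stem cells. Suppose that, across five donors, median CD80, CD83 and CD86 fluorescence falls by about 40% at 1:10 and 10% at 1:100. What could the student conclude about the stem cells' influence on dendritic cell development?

The LPS dose stands out, since 50 µg/mL is roughly 50 to 500 times the amount usually used to mature dendritic cells. It is worth confirming the units, but the dose would mislead only if cell death or unequal stimulation produced the difference. Both arms receive the same LPS, only viable cells are analysed, and a small minority of stem cells could hardly soak up such an excess. It therefore does not explain a fall that tracks stem cell number. The stem cells also lack CD11c, so they will not dilute the gated population's fluorescence.

The student could conclude that, under these conditions, the stem cells inhibit the development of a mature phenotype in monocyte-derived dendritic cells, and that the inhibition is dose-dependent. Expression of the maturation marker CD83 and the costimulatory molecules CD80 and CD86 is substantially reduced at 1:10 and only slightly at 1:100. Because the stem cells were present throughout, they could be acting on differentiation, on the response to LPS, or on both.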